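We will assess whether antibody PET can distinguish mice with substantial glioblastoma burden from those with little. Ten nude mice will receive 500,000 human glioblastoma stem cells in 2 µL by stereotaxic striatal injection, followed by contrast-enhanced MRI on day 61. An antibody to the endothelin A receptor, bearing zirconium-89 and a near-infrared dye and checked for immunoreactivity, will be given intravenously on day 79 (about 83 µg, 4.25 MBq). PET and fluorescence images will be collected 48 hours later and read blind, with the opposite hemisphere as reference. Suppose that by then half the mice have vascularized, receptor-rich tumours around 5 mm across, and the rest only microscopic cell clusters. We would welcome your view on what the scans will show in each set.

Antibody PET was developed largely on peripheral tumours, and it relies on vessels that let a 150 kDa protein escape, enough accessible antigen, and a lesion large enough to resolve. In brain, permeability is the least certain of these. Glioblastoma stem cells can grow diffusely behind an intact blood-brain barrier, leaving even abundant receptor out of reach. However, a vascularized 5 mm mass is likely to contain abnormal, leaky vessels, and 48 hours of circulation allows even modest leakage to accumulate. Infiltrating margins may be missed, but the barrier would have to be intact nearly throughout to hide the tumour. Enhancement on MRI would support access, although its absence 18 days before injection would not exclude it.

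Size and activity are adequate. A 5 mm sphere weighs about 65 mg and is several times wider than the 1 to 2 mm resolution of small-animal PET. Roughly 65% of the zirconium-89 remains at 48 hours. Assuming an uptake of a few percent of the dose per gram, the tumour would hold roughly 5 to 10 kBq, at a concentration several times that of normal brain. Microscopic clusters have thousands of times less volume and little abnormal vasculature, so their signal would be averaged into the background.

The needle track could conceivably admit antibody and mimic a tumour. Yet the barrier generally reseals within days to a few weeks of such an injury, and more than eleven weeks will have passed. Any residual leak in so small a scar would be far too slight to rival a 65 mg mass.

The scans should therefore separate the groups. Mice with large tumours should show clear focal PET uptake in the injected hemisphere, while those with microscopic clusters should have ipsilateral-to-contralateral ratios near one. Fluorescence should broadly agree, though less clearly through scalp and skull than in excised brains. Uptake will reflect both leakage and receptor binding, and a negative scan will indicate low burden without proving absence of tumour.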